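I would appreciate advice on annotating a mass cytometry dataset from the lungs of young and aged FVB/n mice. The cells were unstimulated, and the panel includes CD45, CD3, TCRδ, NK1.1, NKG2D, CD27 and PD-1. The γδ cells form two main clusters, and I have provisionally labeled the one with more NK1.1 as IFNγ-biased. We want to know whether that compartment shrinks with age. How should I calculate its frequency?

The usual annotation treats NK1.1 as a sign of IFNγ bias, but that C57BL/6J convention points the wrong way in FVB/n lung. In your strain, the marker is higher on CD27⁻ cells inclined toward IL-17, notably Vγ6⁺ cells. Detecting it with a metal tag does not change this, so your labels may be swapped.

Start by displaying CD27 against NK1.1 for live, single CD45⁺ CD3⁺ TCRδ⁺ events. Assign the IFNγ-biased label to all CD27⁺ events, whatever their NK1.1 signal. For each mouse, divide that count by the total γδ count, then compare ages.

Next, inspect your NK1.1-rich cluster. Absent CD27 with bright CD3 and high PD-1 would suggest Vγ6⁺ cells. NKG2D cannot rescue the original label, since it favors CD27⁻ cells in both strains.

Report these frequencies as phenotypes, because some CD27⁻ cells also express Ifng. The reversal has only modest supporting data, so confirm the assignments at both ages by staining freshly stimulated cells for IFNγ and IL-17A.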